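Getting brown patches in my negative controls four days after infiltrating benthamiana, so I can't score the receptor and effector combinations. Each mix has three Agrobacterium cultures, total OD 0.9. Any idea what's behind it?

My first suspect is a background reaction to Agrobacterium in stressed or older leaves. A total OD of 0.9 is normally tolerated, but it can be too much for plants that are hot, waterlogged or flowering, especially with p19 in the mix. If only the controls containing one particular receptor or effector go brown, though, that construct is the likelier cause.

One experiment should separate these. On the same leaves, infiltrate buffer, empty-vector Agrobacterium at 0.3 and 0.9, and each of your three cultures at its usual OD, topped up to 0.9 with empty vector. Include a known HR pair, use four to six plants, and look daily from day two.

If empty vector browns, bring the total down to about 0.5, say 0.2 each for receptor and effector and 0.1 for the third strain. Restreak from glycerol stocks in case of contamination, and wash fresh overnight cultures in 10 mM MES pH 5.6 with 10 mM magnesium chloride. Use expanded upper leaves of four- to five-week-old plants kept at 22 to 24 °C. GV3101 is usually gentler than AGL1, if you have the choice.

If just one construct browns, titrate it down to 0.05 to 0.1 or use a weaker promoter, and drop p19. Receptors can fire by themselves when overexpressed, and some effectors are toxic or recognised by benthamiana. An NRC-dependent receptor that keeps killing may be activating benthamiana's own NRC helpers, so try nrc2/3/4 knockout plants with a helper from the receptor's own species, checking that the two stay quiet without effector. Otherwise, tobacco is a useful second host.

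If even buffer browns, or the marks match the syringe tip, the cause is wounding or bad buffer. Remake the buffer and press more lightly, using a tiny needle nick to ease entry.

Many real HRs appear by day two or three, so scoring earlier may get you ahead of any remaining background. Outline the patches while they are still wet, and count only leaves whose own positive and negative controls behaved.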